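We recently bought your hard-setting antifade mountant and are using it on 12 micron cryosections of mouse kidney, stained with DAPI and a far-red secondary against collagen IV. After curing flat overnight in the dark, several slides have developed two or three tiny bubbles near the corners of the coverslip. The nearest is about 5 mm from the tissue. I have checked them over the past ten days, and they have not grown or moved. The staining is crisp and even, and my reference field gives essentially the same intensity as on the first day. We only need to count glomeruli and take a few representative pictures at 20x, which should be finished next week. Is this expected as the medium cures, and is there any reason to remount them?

Yes, a few tiny bubbles near the corners are common with hard-setting mountants, and there is no reason to remount. The medium shrinks slightly as it cures, which can draw in a little air at the edges. Yours are well clear of the tissue and have been stable for ten days with unchanged signal, so they won't affect your glomerular counts or 20x pictures. Lifting a cured coverslip would be more likely to damage the sections.

Keep the slides flat and dark at the recommended storage temperature, and image next week as planned. For future batches, a slightly larger drop of medium, brought to room temperature first, usually reduces corner bubbles.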